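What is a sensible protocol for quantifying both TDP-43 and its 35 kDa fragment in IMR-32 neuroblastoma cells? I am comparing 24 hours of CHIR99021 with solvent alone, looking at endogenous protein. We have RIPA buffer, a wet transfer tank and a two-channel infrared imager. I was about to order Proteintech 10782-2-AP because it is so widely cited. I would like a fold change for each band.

Order Abcam ab57105 as your first choice. That decision matters most, because 10782-2-AP can detect full-length TDP-43 without reliably picking up basal fragment. Being polyclonal and having an overlapping immunogen do not ensure sensitivity. GSK3 inhibition can cut the fragment by more than half with little change in full-length protein, so you could wrongly conclude that nothing happened.

1. Prepare cleared RIPA lysates from four to six biological replicates. Separate them on a 4–12% gel and wet-transfer to PVDF.
2. Block, then apply ab57105 at 1:1,000 overnight at 4°C. It is a mouse monoclonal, so use a near-infrared anti-mouse secondary. Include a loading control.
3. Record an image with the 43 kDa band unsaturated. You will probably need an overexposed view to find the fragment. Take each band's value from raw data in which that band is unsaturated, and make sure the upper band does not bleed into the lower region.
4. Check that the solvent lanes have enough fragment signal to measure after a drop exceeding half. If the band is absent, question the antibody first. Extra exposure may just add background.
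5. Subtract local background. Calculate full-length/loading control, fragment/loading control and fragment/full-length, then divide each by its solvent value. If the two fragment ratios agree, a normalisation artefact is less likely.
6. With spare cells, confirm that TDP-43 knockdown weakens the band. A caspase product should also rise with staurosporine and fall with Q-VD-OPh.

This preference rests on one laboratory's experience without systematic titration, and others report mixed results. The difference is unexplained and lots may vary, so check both antibodies on your own lysate if you can. The polyclonal may do fine with abundant fragment, and the advice is untested for nitrocellulose or insoluble fractions. Finally, less soluble fragment could mean reduced cleavage, faster clearance or aggregation, and this blot alone cannot tell you which.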